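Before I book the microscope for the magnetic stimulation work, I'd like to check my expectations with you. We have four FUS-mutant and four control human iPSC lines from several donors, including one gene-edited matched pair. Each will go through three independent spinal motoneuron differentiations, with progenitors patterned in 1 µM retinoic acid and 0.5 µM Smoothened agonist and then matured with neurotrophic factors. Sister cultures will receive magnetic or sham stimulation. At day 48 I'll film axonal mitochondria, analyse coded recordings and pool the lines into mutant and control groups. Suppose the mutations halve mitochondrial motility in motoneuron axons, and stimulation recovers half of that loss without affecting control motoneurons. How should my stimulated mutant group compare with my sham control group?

Setting sham control motility at 100 puts sham mutants at 50, and recovering half of the loss brings stimulated mutants to 75. The question is whether the preparation would shift that figure appreciably.

Retinoic acid and Smoothened agonist specify ventral spinal identities broadly, so they produce some interneurons alongside motoneurons, and unidentified axons could dilute the effect. If roughly a quarter of the filmed axons were other neurons with normal, unresponsive transport, sham mutants would read about 63 and stimulated mutants about 81. The ordering and the fraction recovered would be unchanged. Erasing the gap would require mostly unaffected axons, which is unlikely with a working motoneuron protocol, especially as the other neurons also carry mutant FUS. Staining sister wells for ISL1 or ChAT would show whether the lines have comparable yields.

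The same compounds, and the neurotrophic factors, can also influence axon growth and transport. However, patterning ends well before day 48 and all groups share the maturation medium. Masking the deficit would require a strong mutant-selective benefit, and there is no particular reason to expect one beyond what the assumed halving already includes.

The mitochondrial label is unspecified. A potential-dependent dye could miss depolarised, stationary mitochondria and flatter the mutants, while heavy labelling or illumination can itself slow transport. This would require substantial differences in detection between groups, and low dye loading with gentle imaging, or a targeted fluorescent protein, should keep it secondary.

The stimulated mutant group should therefore reach about 75% of sham control motility, remaining about 25% below it while running 1.5 times as high as sham mutants. Mixed cell identity could narrow the gap modestly, and donor differences will add scatter, with the edited pair providing the cleanest check on genotype. The expectation to book around is a partial rescue.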